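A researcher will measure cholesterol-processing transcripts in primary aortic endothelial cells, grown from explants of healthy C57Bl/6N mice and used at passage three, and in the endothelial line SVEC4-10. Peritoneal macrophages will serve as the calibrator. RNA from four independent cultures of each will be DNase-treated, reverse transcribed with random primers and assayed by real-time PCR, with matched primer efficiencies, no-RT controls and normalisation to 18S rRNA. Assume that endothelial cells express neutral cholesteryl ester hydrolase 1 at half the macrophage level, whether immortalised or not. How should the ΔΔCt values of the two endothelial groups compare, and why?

We start by subtracting the 18S Ct from the hydrolase Ct for each culture, then subtracting the macrophage value of that difference. With efficiencies near a doubling per cycle, half as much target relative to 18S takes one extra cycle to reach threshold.

Now, could macrophages from the aortic explants be supplying the primary cultures' signal? Healthy aortas do contain resident macrophages, but they expand poorly under endothelial culture conditions and tend to stay attached during trypsinisation, so three passages should leave few. Suppose they still contributed a generous 5% of the RNA, at the calibrator's expression level. We would measure 0.95 × 0.5 plus 0.05 × 1, or 0.525, a shift of just 0.07 cycles. To move the result by half a cycle, they would need to supply roughly 40% of the RNA. Minor contamination matters for transcripts that are vastly more abundant in macrophages, but our difference is only twofold.

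We should also consider the denominator, since an SV40-transformed line may contain more ribosomal RNA per cell. Because 18S makes up a fairly steady share of total RNA, our assay effectively measures expression per amount of RNA, which is the usual meaning of expression level here. Growing cells also tend to increase messenger and ribosomal RNA together. Differences in RNA content would matter if we claimed equal copies per cell, but they don't undermine the stated relative level.

So we expect both endothelial groups to give a ΔΔCt of about +1, against zero for the macrophages, corresponding to a relative expression of 0.5. Their raw Ct values may differ with RNA input, but normalisation removes that difference and both share one calibrator. The primary cells and SVEC4-10 should therefore agree within ordinary assay scatter, roughly a few tenths of a cycle.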